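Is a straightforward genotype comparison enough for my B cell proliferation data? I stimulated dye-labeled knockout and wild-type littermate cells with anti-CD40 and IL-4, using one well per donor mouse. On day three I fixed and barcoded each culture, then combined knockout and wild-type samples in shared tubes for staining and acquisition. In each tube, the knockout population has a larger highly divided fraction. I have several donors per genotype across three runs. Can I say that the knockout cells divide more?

**Best answer:** Compare the highly divided fractions directly, estimating knockout minus wild type with a confidence interval, using donors as replicates and runs as blocks. If the interval lies above zero, you can report greater division under this stimulation.

Wild-type cells become an unreliable baseline when they grow alongside mutants and compete for something limited, which calls for parallel wild-type:wild-type mixes. Your populations first met after fixation, when division had already ended. Neither could have influenced the other's growth, so your ordinary comparison is appropriate.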